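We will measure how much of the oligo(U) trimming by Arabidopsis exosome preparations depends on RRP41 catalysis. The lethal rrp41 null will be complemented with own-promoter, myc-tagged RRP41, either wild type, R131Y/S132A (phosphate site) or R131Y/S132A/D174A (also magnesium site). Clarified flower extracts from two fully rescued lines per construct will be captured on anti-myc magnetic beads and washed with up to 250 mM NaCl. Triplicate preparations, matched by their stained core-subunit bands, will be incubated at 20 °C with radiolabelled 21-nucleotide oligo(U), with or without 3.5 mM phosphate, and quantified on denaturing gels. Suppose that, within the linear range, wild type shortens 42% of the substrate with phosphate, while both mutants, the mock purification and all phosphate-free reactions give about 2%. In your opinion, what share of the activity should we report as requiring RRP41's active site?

Let's start with the subtraction. Wild type shortens 42% of the substrate against a 2% background, leaving 40 points of phosphate-dependent activity. Both mutants leave about zero.

Could we have lost the complex itself because the mutations prevent RRP41 from folding or assembling? To explain this result, the mutant reactions would need to contain almost no intact exosome. But both mutants fully rescue a lethal null, and we capture through RRP41 and match the stained core subunits, which would not come down without assembly. Even a twofold loading error would leave about 20 points of signal if the mutants were active.

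Could a co-purifying nuclease be responsible? A hydrolytic enzyme such as RRP44 or an RRP6-like protein should work without phosphate, and we see only background there. A contaminating phosphorylase should also appear in the mock or mutant preparations, so neither explanation fits.

We should therefore report that essentially all detectable trimming above background requires RRP41's active site: (42 − 2)/(42 − 2), or about 100%. Reporting 95% would wrongly count background as exosome activity. The figure applies to these washed preparations on oligo(U) under these conditions, with any residual activity below our detection limit.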